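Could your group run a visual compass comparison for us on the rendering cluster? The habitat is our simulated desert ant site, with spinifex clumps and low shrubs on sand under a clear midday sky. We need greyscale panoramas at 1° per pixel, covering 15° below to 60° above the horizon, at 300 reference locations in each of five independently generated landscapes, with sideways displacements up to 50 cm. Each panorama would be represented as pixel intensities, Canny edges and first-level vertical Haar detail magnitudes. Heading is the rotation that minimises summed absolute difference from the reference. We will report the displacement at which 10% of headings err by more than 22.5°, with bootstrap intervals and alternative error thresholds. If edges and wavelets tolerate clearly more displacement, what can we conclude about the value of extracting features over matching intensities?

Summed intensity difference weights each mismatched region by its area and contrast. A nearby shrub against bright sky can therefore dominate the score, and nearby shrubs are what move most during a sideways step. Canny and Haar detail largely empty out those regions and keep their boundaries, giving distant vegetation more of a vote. But does that benefit require features at all? Both encodings turn smooth sky into values near zero, while the intensity images alone keep it bright. With the view reaching 60° above low vegetation, sky will fill much of each panorama. The comparison therefore changes two things together, extracting structure and removing the bright background that gives nearby silhouettes their weight. Intensities might do just as well once that background is gone.

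I would run it with a fourth representation, setting sky pixels to zero in both reference and displaced views and keeping every terrain intensity. The renderer can supply the mask, and I would check that zeroing really reduces the contrast between sky and vegetation. Your five landscapes and alternative thresholds cannot replace this, because they all share the same sky.

A win over raw greyscale alone would not show that features are better than intensities. If they also beat the masked images, you can credit them with an advantage under these conditions. If the gap closes, handling the sky is enough.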